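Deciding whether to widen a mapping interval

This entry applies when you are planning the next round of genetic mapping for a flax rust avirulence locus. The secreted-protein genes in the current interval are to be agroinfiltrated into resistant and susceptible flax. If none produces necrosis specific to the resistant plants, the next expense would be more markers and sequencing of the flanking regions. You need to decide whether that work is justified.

1. Express each gene both whole and without its predicted signal peptide, in one 35S vector. In flax, a true effector can be nearly or wholly inactive once trimmed, while another responds only when trimmed, so one design can make the correct interval look empty.

2. Add staggered cuts, including a second predictor's site, for predictions well above 30 residues, because these may overshoot.

3. Score at 8–10 days, allowing necrosis to develop. Keep the interval if any form responds specifically, and fund wider mapping only after all forms are negative.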